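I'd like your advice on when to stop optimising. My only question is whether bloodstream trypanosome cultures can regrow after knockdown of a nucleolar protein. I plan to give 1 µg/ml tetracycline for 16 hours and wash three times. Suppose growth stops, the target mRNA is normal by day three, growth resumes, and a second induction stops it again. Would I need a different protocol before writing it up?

Most people would keep the routine protocol and report the regrowth, and here that is right. Dose becomes a concern when a washed culture stays arrested, since leftover inducer might be prolonging the knockdown. That would be a reason to titrate doxycycline around 300 pg/ml and verify the washout. In your scenario, however, the mRNA returns and the culture grows, so washing has worked well enough. The second arrest also argues against resistant mutants. Keep your 1 µg/ml tetracycline, and report that the culture can regrow after knockdown.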